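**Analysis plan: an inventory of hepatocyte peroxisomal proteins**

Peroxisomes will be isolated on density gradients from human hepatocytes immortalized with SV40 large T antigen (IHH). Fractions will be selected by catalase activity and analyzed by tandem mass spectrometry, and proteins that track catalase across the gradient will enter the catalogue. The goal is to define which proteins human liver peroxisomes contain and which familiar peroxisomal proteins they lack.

A peroxisome's matrix contains only what the cell can import, and catalase reports on just one route, that of targeting signal 1. Proteins with signal 2 (PTS2) require PEX7, which IHH cells can lack while retaining catalase import and β-oxidation. A clean preparation could therefore miss thiolase, alkyl-DHAP synthase and phytanoyl-CoA hydroxylase, and we would mistake a cell line defect for liver biology.

Because the status of stocks other than one of IHH-A5 is unsettled, we will stain ours for thiolase and catalase before fractionation, using HepG2 as the positive control. We will also inspect the gradient profiles of those three enzymes before interpreting any absence.

Detecting ether lipid enzymes will not be taken to show a working pathway. That claim will require plasmalogen measurements against control fibroblasts in either line, as even HepG2 can be almost entirely without these lipids.

If both stains are punctate and PTS2 enzymes track catalase in a pilot gradient, we will catalogue IHH peroxisomes. If thiolase alone is diffuse, we will isolate peroxisomes from HepG2 instead.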